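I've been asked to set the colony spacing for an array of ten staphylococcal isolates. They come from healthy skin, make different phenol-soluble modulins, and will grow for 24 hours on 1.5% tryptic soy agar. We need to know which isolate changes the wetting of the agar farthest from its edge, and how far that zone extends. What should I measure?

Oil halos come to mind, though these are unlike molecules, and a result that depends on transport can make the best traveller look the most potent. Lung cultures under shallow liquid can similarly seem quicker at moving nanoparticles, possibly because the route is shorter. In staphylococci, poorly soluble modulins apparently stay near the colony, so a modest halo can conceal the most active extract. Ranking colony activity would call for drop spreading too.

But the error arises only when distance stands in for something else, and distance is what I've been asked for. A potent surfactant that stays put needs little room on the array.

I'll grow three independent cultures of each under the array's conditions, mist with oil, and photograph at once. The widths from colony edge to halo edge will set the spacing.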